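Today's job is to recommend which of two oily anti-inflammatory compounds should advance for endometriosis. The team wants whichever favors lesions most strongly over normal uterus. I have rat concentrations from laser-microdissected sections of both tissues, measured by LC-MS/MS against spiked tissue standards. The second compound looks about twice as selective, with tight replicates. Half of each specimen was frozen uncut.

A quick recommendation could advance the wrong compound. Microdissection may miss a different share of each drug in each tissue, and spiked standards never undergo the cutting or have to escape tissue binding. I need conventional homogenates of the uncut halves, with lesions trimmed clean. For every compound and tissue, I will divide each rat's microdissected result by its homogenate result and take the geometric mean. Dividing the microdissected values by that factor lets me recalculate selectivity, with the factors' uncertainty included. Until then, I cannot name a winner.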